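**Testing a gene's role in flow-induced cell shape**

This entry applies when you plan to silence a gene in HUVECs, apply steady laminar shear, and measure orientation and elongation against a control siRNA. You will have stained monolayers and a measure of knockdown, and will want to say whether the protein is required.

1. Prepare control and knockdown cells from one donor, so that donor differences cannot mimic an effect.
2. Shear both groups in EBM-2 and in M199. A single medium can mislead: VEGFR2 silencing suppresses alignment and elongation in M199, yet spares both in EBM-2.
3. Use 2% fetal bovine serum, 1% penicillin/streptomycin and 15 dyn/cm² for 24 hours throughout, leaving basal medium as the only difference.
4. Check depletion and monolayer integrity in each medium, since failure of either confuses the readout. Tie-2 siRNA provides a positive control in both.

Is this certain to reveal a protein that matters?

No. It reveals the VEGFR2 requirement, but medium dependence is not established for other targets. Leftover protein may be enough to do the job, and results can change with shear magnitude.

5. Fit ellipses to VE-cadherin outlines and test whether the knockdown effect differs between media, because that determines your next step. If it differs, report medium dependence and continue where the effect shows. Otherwise, continue in either and claim only the conditions tested.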